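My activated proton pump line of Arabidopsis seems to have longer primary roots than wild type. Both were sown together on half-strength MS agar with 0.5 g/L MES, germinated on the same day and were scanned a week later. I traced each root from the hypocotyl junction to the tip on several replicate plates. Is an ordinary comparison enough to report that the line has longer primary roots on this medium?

Yes, it is. These lines need an additional set of 10 mM MES plates when you compare root hair lengths, because they acidify standard medium enough to shorten their own hairs and reverse the ranking. You measured primary roots, and that shortening does not extend to them.

Calculate the mean for each genotype on each plate, subtract wild type from mutant, and run a paired t-test across plates. Report the mean difference and its confidence interval, stating the medium and seedling age. Your existing plates are sufficient for that claim.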